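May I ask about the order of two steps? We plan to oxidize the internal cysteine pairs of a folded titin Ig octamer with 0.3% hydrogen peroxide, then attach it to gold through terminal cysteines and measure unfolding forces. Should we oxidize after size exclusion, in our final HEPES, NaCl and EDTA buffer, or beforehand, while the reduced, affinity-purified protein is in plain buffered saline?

Either schedule asks a dissolved reagent to act on something packed away from the solution. Such targets often receive far less than the dose supplied. An oily insecticide can look harmless to psyllids without a little surfactant, probably because it crosses their waxy coat poorly.

Your Ig fold is probably a comparable obstacle. Even days of peroxide alone leave its internal pairs mostly reduced, so forces from your "oxidized" sample would largely describe reduced domains. The known solution is copper catalysis, and that decides the order, because EDTA binds copper.

Oxidize before the column. With no reductant present, add 1 mM CuCl₂ along with the peroxide and leave it overnight, which converts most pairs. Compare aliquots at 4 °C and room temperature, as some domains may need warmth. Next add 20 mM TCEP for 30–60 minutes on ice to restore the gold-binding thiols without opening the buried bonds. Only then run size exclusion into your EDTA buffer.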